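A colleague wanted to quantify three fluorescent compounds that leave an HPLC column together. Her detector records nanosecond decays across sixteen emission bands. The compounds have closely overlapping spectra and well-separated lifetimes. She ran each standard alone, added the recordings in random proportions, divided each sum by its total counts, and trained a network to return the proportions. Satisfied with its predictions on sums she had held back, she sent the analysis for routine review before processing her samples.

In wavelength-resolved decay data, a spectral difference raises or lowers an entire trace, while a lifetime difference changes its shape more subtly. Dividing by total counts preserves those heights, so this network probably depends on them. Real coeluting compounds need not match the summed spectra exactly, and a slight mismatch can be read as a large change in composition. Her held-back sums contain no such mismatch and cannot expose it.

The review therefore asks her to retrain. She should sum background-corrected standards, expressed per unit concentration and measured in the eluting solvent. Next she should remove the weak bands, using the same selection throughout, and divide each surviving band's decay by its own maximum. Weak bands must go because rescaling inflates their noise. Sample recordings need the same preparation.

Because support for this change is limited, approval should wait for injections of known blends analysed both ways, with attention to any compound reported as nearly absent. Spectral heights remain worth keeping for analytes with distinct spectra or close lifetimes.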